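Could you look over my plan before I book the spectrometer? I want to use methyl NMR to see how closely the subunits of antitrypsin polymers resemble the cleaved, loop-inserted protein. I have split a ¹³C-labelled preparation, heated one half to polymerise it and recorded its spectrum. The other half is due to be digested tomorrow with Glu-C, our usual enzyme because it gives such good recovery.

Use chymotrypsin tomorrow, even though much of your protein will become trapped in covalent complex. It cleaves the P1–P1′ bond, so a full-length strand enters sheet A. Glu-C makes that strand four residues shorter, and the resulting methyl shifts, reaching about 0.3 ppm around the sheet's base, would look like effects of polymerisation.

Pilot the digest with one mole of chymotrypsin per 1.5 moles of antitrypsin, overnight at 37 °C. Quench with serine protease inhibitors, run anion exchange and pool fractions containing only cleaved protein on SDS-PAGE. Record them in the polymer's buffer at the same temperature.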